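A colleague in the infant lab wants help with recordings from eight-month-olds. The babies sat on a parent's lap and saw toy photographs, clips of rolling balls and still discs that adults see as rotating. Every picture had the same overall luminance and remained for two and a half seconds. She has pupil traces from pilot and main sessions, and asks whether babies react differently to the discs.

These trials are short and matched for luminance, so the customary cut for the light reflex could remove the very difference she wants. Adult pupils can briefly constrict to illusions from around 350-500 ms, then recover.

I'll subtract baseline and average each entire trial, then regress diameter on time during the early separation and compare slopes within babies. The adult guide of 400-650 ms is itself uncertain, so her pilots must set our interval. A dip alone won't show that babies see rotation. She should test non-illusory discs with matching luminance, colours, shapes, contrast and spatial frequency.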